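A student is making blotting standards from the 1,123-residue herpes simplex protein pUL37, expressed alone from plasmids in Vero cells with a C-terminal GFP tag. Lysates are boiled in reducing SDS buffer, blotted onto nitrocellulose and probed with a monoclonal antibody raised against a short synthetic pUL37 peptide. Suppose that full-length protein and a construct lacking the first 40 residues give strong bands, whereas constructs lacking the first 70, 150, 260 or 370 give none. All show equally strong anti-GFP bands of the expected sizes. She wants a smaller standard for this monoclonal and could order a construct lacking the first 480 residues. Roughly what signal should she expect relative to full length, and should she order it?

Start with the size of what the antibody sees. A monoclonal raised against a short peptide usually recognises a stretch of about five to fifteen residues. The signal survives removal of 40 residues and disappears on removal of 70, so something essential lies roughly between residues 41 and 70. The three longer deletions agree, because each also removes that stretch.

Before trusting this, ask whether the blank lanes could simply lack protein. Deletions can destabilise a protein, and large proteins sometimes transfer poorly. Here, however, every construct gives an equally strong GFP band of the expected size. The proteins are therefore being made, surviving extraction and reaching the membrane in similar amounts.

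Next, ask whether the epitope could lie further along and be hidden in the shortened proteins, so that a bigger deletion might uncover it. That can happen with folded proteins, but these have been boiled in SDS with a reducing agent, which removes most structure. It would also require four different truncations to hide the same site completely. Simple loss of the epitope explains all the lanes without those assumptions.

Removing 480 residues would leave 643, giving a fusion of about 97 kDa compared with roughly 150 kDa for full length. It would be smaller, but it would lack the same essential stretch, and loading more cannot restore a missing binding site. The useful end to keep is the N-terminus. The first 100 residues cover the inferred site with room on both sides and, with GFP, come to about 38 kDa, a convenient size for nitrocellulose.

She should expect essentially no signal from the construct lacking 480 residues, just background relative to full length, despite a normal GFP band. I am very confident of this, and she should not order it. The smaller standard to order is residues 1 to 100 with the same C-terminal GFP tag.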